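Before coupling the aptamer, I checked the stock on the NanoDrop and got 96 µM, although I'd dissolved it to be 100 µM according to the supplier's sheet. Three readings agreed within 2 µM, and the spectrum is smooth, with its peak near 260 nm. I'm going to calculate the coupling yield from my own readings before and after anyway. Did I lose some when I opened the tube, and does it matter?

You almost certainly didn't lose anything meaningful, and it doesn't matter. A reading 4% below nominal is normal agreement, given the uncertainty in the supplier's quantification, your pipetting and the NanoDrop itself. Your repeatable readings and clean spectrum give no reason for concern, so use 96 µM and go ahead.

Because your yield comes from your own before and after readings, any consistent calibration error cancels. Take the starting reading after dilution into coupling buffer, blank against that buffer, and compare total amounts (concentration times volume), including the washes. If you are using NHS-activated resin, desalt the unbound fraction before reading it, because released NHS absorbs at 260 nm and makes the yield look too low.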